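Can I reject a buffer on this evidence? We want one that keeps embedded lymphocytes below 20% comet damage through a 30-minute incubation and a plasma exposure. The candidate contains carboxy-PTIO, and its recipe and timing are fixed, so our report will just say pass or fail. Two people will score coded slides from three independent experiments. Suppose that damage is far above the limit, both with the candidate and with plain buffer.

Best answer: Most people would worry about biased visual scoring, but your scorers won't know which slide is which.

The subtler issue is that an apparent failure to protect can have two sources, because an additive may inflict the same harm that it prevents. Carboxy-PTIO protects naked DNA, yet can damage lymphocyte DNA without any plasma. That isn't seen in every cell type or assay, so someone asking whether nitric oxide matters would have to check scavenger alone on their own unexposed cells.

It may well happen on your slides too. However, your criterion is total damage under a fixed procedure. Whether the plasma or the buffer breaks the DNA, the cells end up over the limit. Run the comparison as planned and, if it comes out that way, report that the candidate fails.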